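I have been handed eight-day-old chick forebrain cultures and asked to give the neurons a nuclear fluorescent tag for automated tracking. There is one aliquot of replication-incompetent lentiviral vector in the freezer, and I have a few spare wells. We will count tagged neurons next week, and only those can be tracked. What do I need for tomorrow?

These neurons have had time to build a hyaluronan-rich coat, which may keep vector away from cells it could otherwise label. I'll make fresh hyaluronidase at 90 U/mL in complete medium, add it warm as one-third of the final volume, then add vector. Both stay on for at least two days. That gives 30 U/mL, which should tag more neurons without noticeably increasing death. Much higher doses are toxic. The evidence is thin and comes from rats, so I'll check labelling and survival at 0, 10 and 30 U/mL.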